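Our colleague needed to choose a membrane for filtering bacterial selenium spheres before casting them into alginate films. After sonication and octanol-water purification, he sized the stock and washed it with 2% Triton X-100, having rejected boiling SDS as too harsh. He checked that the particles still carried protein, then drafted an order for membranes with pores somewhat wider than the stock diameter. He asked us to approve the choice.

The order should wait until he has sized the washed material. Retained protein does not establish that particles remain separate. Triton can cause more aggregation than boiling SDS while removing less of the lipid-rich cap, so his membrane could catch much of the product. Which molecules leave probably matters more than how many, although that explanation is unproven.

Switching to SDS would guarantee nothing. Even with a single strain, diameter may hold steady or increase as cap is lost, and the disagreement is unexplained. We recommend the following work.

1. From three independent batches, prepare untreated controls, Triton portions (27°C, 20 minutes) and 10% SDS portions boiled for 0, 10 and 30 minutes. Keep purification constant, wash twice with water, and measure in triplicate.
2. Obtain diameter, polydispersity and zeta potential in water, then search several electron micrograph fields for clusters. This is the deciding step. Very broad distributions make the scattering diameter a poor basis for choosing pores.
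3. To learn what coating enters the films, pellet and resuspend the particles, testing the supernatant on its own.
4. Run phenol-sulfuric acid on the particles themselves at 490 nm. Match the sugar standards to each sample's background using chemically made selenium nanoparticles.
5. Quantify protein on filter-paper spots by methanol rinsing, Coomassie staining, destaining and elution, reading at 595 nm against albumin.
6. Quantify lipid in a 2:1 chloroform:methanol extract by sulfo-phospho-vanillin at 540 nm against oleic acid, noting that saturated fatty acids are missed.
7. Convert each result to an amount per milligram of dry particles, and report loss as 1 − treated/untreated.

Experience elsewhere is mixed, so his particles may behave differently. He should select the wash from these measurements and confirm selenium recovery through a sample membrane before ordering.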